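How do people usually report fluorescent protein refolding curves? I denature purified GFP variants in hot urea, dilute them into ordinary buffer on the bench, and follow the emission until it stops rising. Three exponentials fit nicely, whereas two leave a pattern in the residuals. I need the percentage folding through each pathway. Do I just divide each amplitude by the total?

First compare your slowest rate with each variant's own chromophore reoxidation rate. To get that, include 5 mM dithionite during denaturation, dilute into aerated buffer without it, and fit a single exponential. Agreement within uncertainty points to maturation, which can appear even in samples you never reduced, apparently because some purified molecules are immature. For GFP, expect around 0.02 min⁻¹ and 10–20% of the recovered signal. Dividing by the total would lower each folding fraction by that proportion. If the rates match, normalize over the two faster amplitudes only and list the third separately.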